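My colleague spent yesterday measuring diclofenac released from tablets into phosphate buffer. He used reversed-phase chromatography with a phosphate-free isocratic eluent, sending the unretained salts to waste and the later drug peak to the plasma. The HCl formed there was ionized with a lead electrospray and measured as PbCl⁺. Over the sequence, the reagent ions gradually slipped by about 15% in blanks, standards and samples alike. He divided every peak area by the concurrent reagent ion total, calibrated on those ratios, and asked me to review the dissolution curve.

His calculation is appropriate, and he should keep it.

The question for a reviewer is whether phosphorus reaches the plasma together with the drug. When it does, phosphoric acid converts some of the usual lead ions to PbH₂PO₄⁺. Because lead favors chloride, this product probably continues to make PbCl⁺. The reagent ions can then lose roughly three times as much, proportionally, as the chlorine signal does, and dividing by them inflates the result.

In his method, the buffer goes to waste before diclofenac elutes. The drug therefore arrives in the same eluent whether it came from a standard or a dissolution vessel, and there is no phosphate present to convert the reagent ions. The slow decline shared by blanks and standards fits ordinary drift in ion delivery, which a ratio handles well.

He should finish as planned by reading each blank-corrected ratio from the calibration line, applying the dilution factor, and expressing the amount released as a percentage of the labeled dose. Provided his routine bracketing standards pass, the curve can be approved.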